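Daily pen marks on the back of a plate show what a seedling's final root length conceals. Rapamycin can slow growth for a day or two, after which the root recovers, possibly because the drug precipitates. Measured only on day six, the plant seems barely sensitive.

My other reading concerned worm embryos, whose DNA-unwinding enzyme can be built on chromosomes without becoming active. It may then be lost before mitosis, perhaps because the idle form is unstable, and someone looking only then blames assembly. What I take from both is that the evidence expires while the experimenter waits.

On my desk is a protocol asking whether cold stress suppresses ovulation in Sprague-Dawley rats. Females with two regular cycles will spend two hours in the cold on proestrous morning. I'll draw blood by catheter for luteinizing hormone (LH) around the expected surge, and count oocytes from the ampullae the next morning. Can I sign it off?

I too would be waiting a day and then reading something perishable. An ampulla that has emptied resembles one that never filled, just as those chromosomes resemble ones that never carried the enzyme. And as with the roots, nothing in my schedule isolates the first hours. Any early ovulator could be scored as suppressed, making cold look more effective than it is. Some stressed mice have flat evening LH yet carry oocytes below the ampulla, apparently shed early. For chilled rats, I can only suspect it.

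Both readings call for earlier observation, but my evidence should still be in the tube. I'll revise the protocol so that flat LH and empty ampullae don't count as proof of suppression. Both oviducts will come out intact, at a time when controls have ampullary oocytes. I'll follow every empty ampulla with a full-length search, recording number, position and any damage. Two wholly empty oviducts will mean no ovulation detected. If downstream oocytes turn up, I'll collect another cohort earlier to test the timing.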